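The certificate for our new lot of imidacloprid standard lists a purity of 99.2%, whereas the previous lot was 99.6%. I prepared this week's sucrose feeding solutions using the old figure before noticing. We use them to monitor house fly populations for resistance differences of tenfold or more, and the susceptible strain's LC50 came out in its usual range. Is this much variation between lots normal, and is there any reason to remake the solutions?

Yes, that much variation between lots is normal, and there's no reason to remake the solutions. They are only 0.4% below the intended concentration, so a nominal 10 µg/mL is really 9.96 µg/mL. That is far smaller than ordinary bioassay variation and has no bearing on a tenfold resistance difference. Note the new lot and its purity in your records, keep this week's results, and use 99.2% for the next preparation.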